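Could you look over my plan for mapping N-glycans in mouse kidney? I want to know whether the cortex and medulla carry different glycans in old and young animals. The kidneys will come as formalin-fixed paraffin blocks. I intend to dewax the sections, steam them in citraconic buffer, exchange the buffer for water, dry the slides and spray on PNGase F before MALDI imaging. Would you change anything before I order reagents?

Most people would reach for PNGase F after a water exchange, and here they would be right. The trouble arises with plants. Unfixed soybean nodule cryosections yield no identifiable glycans, although labs' results vary and a frozen-versus-fixed pilot is needed. For such tissue, I would start with paraffin sections, omit the exchange and spray PNGase H+. Your tissue, however, is mouse kidney, and it is already fixed. Mammalian N-glycans lack the core α1,3-fucose that blocks PNGase F, and that enzyme needs no acid. Order PNGase F and keep the water exchange.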